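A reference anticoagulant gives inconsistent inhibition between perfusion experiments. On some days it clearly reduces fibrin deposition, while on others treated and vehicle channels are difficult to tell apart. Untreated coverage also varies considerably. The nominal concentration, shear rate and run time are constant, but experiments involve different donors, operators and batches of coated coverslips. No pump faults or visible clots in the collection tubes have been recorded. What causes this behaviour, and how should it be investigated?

The variable untreated coverage suggests that the strength of the clotting trigger is changing. My first suspect is the coating, although these records cannot separate it from operator or donor effects. A strong trigger can overwhelm the drug, while a weak one leaves too little fibrin to inhibit.

1. Coating activity may differ, especially with tissue factor. Standardise concentration, incubation and storage, and check each batch against the last, ideally by factor Xa generation.
2. Operators may handle blood differently. Fix the sample age, temperature, drug preincubation and delay after recalcification, and use single-use drug aliquots.
3. Donors differ in coagulability and drug response. Record haematocrit, platelet count and medication, and pair treated and vehicle channels within each donor.

Start by plotting existing inhibition against vehicle coverage, labelled by batch and operator. Failures at high coverage suggest excess trigger or a saturated endpoint, whereas failures at low coverage suggest insufficient signal.

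Next, have two operators each test two batches using one donation, with vehicle and drug in duplicate and in randomised order. Repeat with at least three donors to see which factor the variation follows.

If it persists, verify drug activity in plasma with an appropriate anti-Xa or thrombin-based assay, and run a concentration series measuring fibrin onset time. Set an acceptable vehicle range before resuming compound testing.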